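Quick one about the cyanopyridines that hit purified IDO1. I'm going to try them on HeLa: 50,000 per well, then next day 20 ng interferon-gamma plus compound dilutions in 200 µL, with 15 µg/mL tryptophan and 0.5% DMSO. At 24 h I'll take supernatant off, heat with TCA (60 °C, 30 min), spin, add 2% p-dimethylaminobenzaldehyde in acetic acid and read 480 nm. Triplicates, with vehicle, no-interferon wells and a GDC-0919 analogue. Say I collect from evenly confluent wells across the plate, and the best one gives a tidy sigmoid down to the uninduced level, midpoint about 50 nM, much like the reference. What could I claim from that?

You could claim that your best cyanopyridine blocks interferon-induced kynurenine production in HeLa cells essentially completely, with a cellular IC50 of about 50 nM, comparable to the GDC-0919 analogue in the same assay. Together with the purified enzyme result, that is good evidence that it gets into cells and inhibits IDO1 there.

The alternative I'd think about is that dead or fewer cells also make less kynurenine. But to take the signal down to the uninduced level that way, you would have to lose nearly all the working cells early in the incubation, and you're collecting from evenly confluent wells across the whole dose range. Slower growth can't do it either. HeLa cells double roughly once a day, so even complete arrest would cost you at most about half the cells over 24 hours, and less at your seeding density. Cell number doesn't explain that curve.

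The rest fits well. Interferon-gamma induces IDO1, the hot TCA step converts N-formylkynurenine to kynurenine, and the aldehyde gives the yellow product you read at 480 nm. Your vehicle and no-interferon wells define the top and bottom of the response, and the reference shows that the assay responds to a known inhibitor as it should.

Fit a four-parameter curve and report the IC50 alongside the reference value, stating the 24-hour exposure and 15 µg/mL tryptophan. I'd take that compound forward.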